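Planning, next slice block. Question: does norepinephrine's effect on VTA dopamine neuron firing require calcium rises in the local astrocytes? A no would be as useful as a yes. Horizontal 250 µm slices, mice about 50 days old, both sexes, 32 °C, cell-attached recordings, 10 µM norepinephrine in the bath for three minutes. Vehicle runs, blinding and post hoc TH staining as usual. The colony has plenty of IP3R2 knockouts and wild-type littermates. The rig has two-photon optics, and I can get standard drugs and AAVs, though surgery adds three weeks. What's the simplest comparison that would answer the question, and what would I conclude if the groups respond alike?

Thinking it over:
Knockouts against littermates is the comparison I could start tomorrow, so I should work out what each outcome would mean. Norepinephrine raises astrocytic calcium largely through alpha-1 receptors and IP3R2. If the firing effect vanished in knockouts, that would support a requirement, allowing for the deletion being lifelong and body-wide. Misidentified neurons and drift worry me little, given TH staining, vehicle runs and cell-attached recording.

Matching responses are harder. The neurons might respond directly through their own receptors, but I would get identical recordings if knockout astrocytes still produced enough calcium. Losing IP3R2 removes most large somatic signals while sparing some activity in fine processes, through membrane channels, mitochondria and other IP3 receptors. Three minutes of 10 µM norepinephrine is a strong stimulus that could well recruit those routes, right where astrocytes contact neurons. Since I want a usable no, genotype alone is insufficient.

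Could I close that gap without surgery? Prazosin or store depletion would affect neurons too. Dialysing astrocytes with BAPTA leaves me unsure whether it reached the processes along the recorded cell's long dendrites. Bulk-loaded dye works poorly at this age and mainly reports cell bodies, so it could show silence while missing exactly the events I care about. A membrane-targeted GCaMP under the two-photon would see them, which justifies three weeks.

I'll compare knockouts with littermates after injecting both with a GfaABC1D-driven Lck-GCaMP AAV in the VTA, imaging processes around each recorded neuron during norepinephrine. Wild-type responses will establish that the imaging can detect a rise. If firing changes alike, with an interval tight enough to exclude a meaningful difference, and knockout processes show no evoked rise, I'll conclude with reasonable confidence that detectable local calcium rises aren't required. If the processes still respond, which I consider a substantial risk, I'll conclude only that IP3R2 is unnecessary and that the calcium question remains open.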